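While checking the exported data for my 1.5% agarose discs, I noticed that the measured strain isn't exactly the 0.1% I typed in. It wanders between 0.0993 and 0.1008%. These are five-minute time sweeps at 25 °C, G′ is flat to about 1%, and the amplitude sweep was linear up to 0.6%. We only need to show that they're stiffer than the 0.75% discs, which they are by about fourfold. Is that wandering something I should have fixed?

No, there was nothing to fix. The rheometer adjusts its drive to reach the strain you request and then reports what it actually achieved, so wandering by less than 1% of the set value is normal. It calculates G′ from the measured stress and strain, so the small mismatch doesn't become an error in the modulus.

You're also about six times below the end of the linear region, where G′ doesn't depend on strain anyway. The flat time sweeps show that the discs were stable during measurement, and a fourfold difference dwarfs that 1% variation.

Keep the data, average G′ over each sweep, and report the mean and standard deviation across discs at each concentration, counting each disc as one replicate. Giving the strain as 0.1% in your methods is accurate.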